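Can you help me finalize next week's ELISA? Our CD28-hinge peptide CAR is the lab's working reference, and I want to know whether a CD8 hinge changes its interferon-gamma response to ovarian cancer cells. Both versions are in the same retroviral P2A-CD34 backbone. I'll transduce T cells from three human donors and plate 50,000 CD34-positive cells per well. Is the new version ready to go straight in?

Confirm its expression first, because your reference cannot vouch for it. One CD8-hinge peptide CAR in this setting yields good CD34 staining but little receptor, while its CD28 sibling works. Equal CD34 counts would disguise that shortage as a hinge effect.

Run an anti-CD3ζ western on both marked constructs and untransduced cells, loading equal protein, with the transduced cultures at similar CD34 percentages. Inspect the CAR bands above native CD3ζ. Keep your layout if they are comparable. Should one be much weaker or missing, run the ELISA with both receptors expressed without the cassette.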